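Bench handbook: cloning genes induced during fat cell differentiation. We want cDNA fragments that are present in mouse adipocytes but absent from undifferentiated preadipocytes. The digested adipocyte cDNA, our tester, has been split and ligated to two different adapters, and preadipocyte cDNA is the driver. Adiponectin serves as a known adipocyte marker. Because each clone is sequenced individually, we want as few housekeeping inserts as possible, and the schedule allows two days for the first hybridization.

Use the two days only if you also raise polyethylene glycol (PEG) for the second hybridization. In suppression subtractive hybridization, only duplexes carrying both adapters amplify exponentially, and these form from strands still single after the first step. By then, annealing has almost stopped. At a constant 5% PEG, going beyond roughly 18 hours can leave no library at all.

1. Mix about 10 ng of each tester separately with 600 ng of driver in 5 µl of hybridization buffer containing 5% PEG 8000. The excess driver captures shared sequences.
2. Cover with oil, denature, and hold at 68 °C for about 45 hours. The long incubation improves subtraction and evens out abundant and rare fragments.
3. Combine the tubes without denaturing, because melting the duplexes would undo that work.
4. **Raise PEG to 15%.** For a pooled volume V, add V × (target − current)/(stock − target), which is 2.5 µl of 55% stock for 10 µl. Crowding raises the effective concentration of the remaining strands and restarts annealing. Fresh driver cannot substitute, since it carries no adapters.
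5. Hybridize for another 24 hours, dilute, fill in the ends to create primer sites, and run nested suppression PCR.
6. Confirm that product forms. If it does not, revisit the hybridizations, because extra cycles are an unreliable rescue.
7. Compare the library with starting cDNA by qPCR. Adiponectin should rise, while several abundant and rare shared transcripts should settle at similarly low, detectable levels.

If you cannot do step 4, shorten step 2 to about 8 hours and accept more background. These timings rest on limited evidence, so with new material, try several durations with and without the increase and keep the best-enriched condition that amplifies reliably.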